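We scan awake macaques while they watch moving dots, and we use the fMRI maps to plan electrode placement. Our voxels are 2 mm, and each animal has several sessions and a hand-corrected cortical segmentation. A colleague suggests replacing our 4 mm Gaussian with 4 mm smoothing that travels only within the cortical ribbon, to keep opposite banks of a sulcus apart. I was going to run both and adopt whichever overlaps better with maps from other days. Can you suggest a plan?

Add two competitors before choosing: unsmoothed data, and a Gaussian that suppresses noise only as much as the ribbon filter does. Your voxels are about as thick as macaque cortex, so the ribbon filter draws on something like a sheet while the Gaussian draws on a ball. In the ideal case, the sheet supplies about a third as many voxels. Better overlap could thus come from gentler smoothing, which a smaller Gaussian would also give you.

First, set aside whole sessions for each animal's reference and keep them out of the test maps.

Second, process the remaining sessions without smoothing and with both filters at several widths, such as 2, 3, 4 and 6 mm.

Third, calibrate the filters, taking the most care here. Generate many volumes of independent noise with variance one and process them using that animal's real grid and ribbon connections. Include any interpolation to a template, because upsampling itself adds smoothness. At each gray matter voxel, the reciprocal of the variance across outputs is N, the effective number of voxels averaged.

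Fourth, reduce the Gaussian width until its median N equals the ribbon filter's, and add that version to your analysis. Scanner and physiological noise are not spatially independent, so see whether the real model residuals also have similar variance.

Fifth, graph Dice overlap, correlation and absolute error against N for each animal. Overlapping curves mean that the amount of averaging is sufficient to explain the ranking. A ribbon advantage at the same N is evidence that the boundaries help. Should both fall below the unsmoothed result, the better one is simply costing you less agreement.

Finally, assess repeatability between runs and the proportion of activation in gray matter as separate outcomes, since a repeatable target can still be misplaced.

Your colleague may be right, but evidence that these filters reduce spread across a sulcus is thin. Inspect both banks near your targets in the matched maps before switching.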